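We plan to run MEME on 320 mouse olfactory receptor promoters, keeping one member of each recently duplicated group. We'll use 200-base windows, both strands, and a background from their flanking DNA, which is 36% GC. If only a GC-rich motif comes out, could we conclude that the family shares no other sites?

Most people would fear that near-identical genes had manufactured the motif, but you are removing recent duplicates.

My concern is that your reference resembles one class of possible signal. Whatever shares a reference's bias scores as unremarkable, and a small excess of it cannot survive a search through countless alternatives. Your flanks are AT-rich, as are homeodomain sites, so you could declare those sites absent when they are present and conserved.

You therefore couldn't draw that conclusion. In this family, a local background can miss homeodomain sites that a genome-wide promoter background recovers. Run the identical search against all mouse promoters as well, and pool the candidates. Then control for composition by comparing counts with 10,000 dinucleotide-preserving shuffles, testing for more sites in your window than in the next 200 bases upstream, and testing whether sites are better conserved than other promoter bases. Correct for the number of motifs, and confirm that homeodomain sites are recovered before trusting any negative.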